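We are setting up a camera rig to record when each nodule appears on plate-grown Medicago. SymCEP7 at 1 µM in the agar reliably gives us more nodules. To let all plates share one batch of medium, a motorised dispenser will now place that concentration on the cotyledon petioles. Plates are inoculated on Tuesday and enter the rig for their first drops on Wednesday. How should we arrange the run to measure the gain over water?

Change the reservoir concentration first. On petioles, 1 µM gives fewer and later nodules, probably because the peptide reaches its shoot receptor without crossing the root endodermis. Promotion occurs from 10 pM to 10 nM and is undetectable at 100 nM.

Load water and tenfold dilutions from 1 pM to 1 µM, with 10 nM as your positive control. Use separate tips or lines, since carryover could spoil the low doses. Dispense 10 µl onto four-day-old seedlings and restore that volume daily for five days. Keep shoots off the nitrogen-free agar and prevent runoff.

Give the first drops on Tuesday, by inoculation. Wednesday is probably too late, although the timing evidence is thin, and a delayed 10 nM group would check it. Any root-treated reference needs to start 48 hours before inoculation.

Randomise about 24 plants per dose across camera positions, record through day 14, and repeat independently. Compare each dose with water using two-sided tests for both onset and final count. A single fitted trend would conceal the reversal.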